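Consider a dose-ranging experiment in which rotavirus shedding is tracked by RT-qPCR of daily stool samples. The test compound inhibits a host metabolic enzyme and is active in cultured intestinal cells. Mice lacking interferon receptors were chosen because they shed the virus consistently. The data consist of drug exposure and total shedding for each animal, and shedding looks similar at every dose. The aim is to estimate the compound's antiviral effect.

Most analysts would regress log shedding on exposure and read flatness as inactivity. But write

log10(virus) = B − x(D + S × I),

where B is the genotype's baseline, x is exposure, D and I are interferon-independent and interferon-dependent effects, and S is 1 with signaling and 0 without.

Knockouts reveal only D, and a metabolic target does not guarantee that I is zero. Therefore, before deciding, test one nontoxic concentration in infected primary intestinal cells from knockout and matched wild-type mice. Within each genotype, log10(vehicle titer / treated titer) cancels B. Subtracting the knockout value from the wild-type value estimates xI, the effect these animals could not show.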